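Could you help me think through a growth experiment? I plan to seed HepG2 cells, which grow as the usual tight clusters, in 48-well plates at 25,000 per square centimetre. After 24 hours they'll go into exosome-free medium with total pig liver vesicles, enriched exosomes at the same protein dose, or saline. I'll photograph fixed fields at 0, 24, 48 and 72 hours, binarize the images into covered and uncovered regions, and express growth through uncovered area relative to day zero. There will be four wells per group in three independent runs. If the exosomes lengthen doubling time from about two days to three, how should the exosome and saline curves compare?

Over 72 hours, a two-day doubling time gives a 2.8-fold increase in cells, while a three-day doubling time gives 2-fold. The question is whether area preserves that difference.

HepG2 cells pack and sometimes pile up, so coverage can lag behind cell number. However, at roughly 200 to 400 square micrometres per cell, this seeding covers only about a tenth of the plastic, leaving small islands with ample room to expand. To erase the difference, area per cell would have to end about 30% lower in saline than with exosomes. Moderate packing in both groups is likelier, narrowing the gap without removing it.

The additions could also act in other ways. Saline dilutes the medium and exosome depletion can slow growth, but both effects are shared when volumes match. Liver material could settle and be scored as cells, although individual exosomes are too small to resolve, and aggregates would need to cover roughly 8% of the field to cancel the effect. That much debris would be obvious in the photographs.

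Both curves should therefore fall, with the exosome curve falling more slowly and staying above saline. Assuming 10% coverage at day zero, relative uncovered area at 24, 48 and 72 hours would be roughly 95%, 89% and 80% with saline, against 97%, 93% and 89% with exosomes. Packing may make both declines somewhat shallower, but the gap should widen from barely visible at 24 hours to its clearest at 72.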